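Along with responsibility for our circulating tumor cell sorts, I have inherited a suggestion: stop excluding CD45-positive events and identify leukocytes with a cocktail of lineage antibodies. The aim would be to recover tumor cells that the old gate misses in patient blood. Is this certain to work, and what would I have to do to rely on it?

Does the old gate lose real tumor cells? Yes. In metastatic colorectal cancer, copy-number alterations establish that some EpCAM-positive cells with CD45 are malignant. Imaging finds CD45-positive tumor cells in breast, lung, liver, pancreatic and nonmetastatic colorectal cancer as well.

Does the cocktail get some back? Yes. It won't get them all, and there are no figures for how much it misses or how clean the product is. Tumor cells themselves can bind it, through CD3 and sometimes CD14 in some metastatic breast cancers, or CD16 on some imaged pancreatic cells. My procedure has to allow for that.

1. I'll start with 5 mL of fresh blood each from several patients and healthy donors, preparing Fc-blocked mononuclear cells with no CD45 removal.
2. I'll read CD3, CD14, CD16, CD19, CD20 and CD56 together as lineage, and read EpCAM, viability and CD45 individually.
3. I'll collect live, EpCAM-positive cells as separate lineage-negative and lineage-positive pools. CD45 will label subsets within them and exclude nothing. This is the essential step, since no later check can restore a discarded cell.
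4. I'll image both pools, looking for live, nucleated singlets with EpCAM and CD45. Tumor-like cells in excess of the donor background will be reported as candidates, subset by subset. If I see nothing, background levels, or just leukocytes and doublets, the CD45-positive count is zero.
5. Where I can, I'll compare single-cell copy-number profiles with the patient's white cells, because pictures alone can mislead. I'll aim to sort about four times what I need, as only a quarter or so may survive sequencing quality control.
6. Before believing a zero, I'll culture tumor cells for about 16 hours with leukocytes on the other side of a permeable insert, confirm that they are CD45-positive and lineage-negative, and make sure I recover them from spiked blood.

Some patients have only CD45-negative tumor cells on a given day, so one negative sample won't send me back to the old gate. I'm adopting the cocktail and keeping both pools on every run.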